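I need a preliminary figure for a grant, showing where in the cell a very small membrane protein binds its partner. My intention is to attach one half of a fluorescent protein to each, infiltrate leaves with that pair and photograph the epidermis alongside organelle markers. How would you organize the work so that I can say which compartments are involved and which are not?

Split-fluorescence images of tiny membrane proteins can look convincing while lacking an entire organelle. Which half the protein carries, and on which end, can each alter the pattern.

Clone your pair with the halves assigned both ways and image them in parallel with your markers. Before calling any compartment negative, repeat with the small protein's other end tagged, and view it alone with a whole fluorescent protein at each end. Put every arrangement in the figure, and pitch any location that only one reveals as a candidate for the grant to pursue.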